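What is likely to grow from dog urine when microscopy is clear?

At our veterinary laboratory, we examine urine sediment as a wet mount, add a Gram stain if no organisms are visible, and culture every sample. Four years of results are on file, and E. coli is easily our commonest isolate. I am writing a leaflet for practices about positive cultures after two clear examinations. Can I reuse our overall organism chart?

Such cases are what remains after two successive filters. Each examination removes the organisms it shows well, so an uncommon group that is hard to see can overtake a common one. In flagged adult human blood cultures, for instance, yeasts can account for around half of the isolates escaping Gram and Wayson stains despite being a small minority overall. That proportion cannot be assumed for dog urine, but it is a good reason to build a separate chart.

Return to the readings made before culture results were known. For rods, staphylococci, enterococci, yeasts and any other groups, record A, the number seen on wet mount, B, the number seen only on Gram, and C, the number seen on neither.

B/(B+C) tells you how well staining recovers that group, and C/(A+B+C) tells you how often it evades both examinations. For the leaflet, plot each group's C as a fraction of all C, with confidence intervals. State separately how often clear samples grow nothing. E. coli may still come first, but only these counts can establish that.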